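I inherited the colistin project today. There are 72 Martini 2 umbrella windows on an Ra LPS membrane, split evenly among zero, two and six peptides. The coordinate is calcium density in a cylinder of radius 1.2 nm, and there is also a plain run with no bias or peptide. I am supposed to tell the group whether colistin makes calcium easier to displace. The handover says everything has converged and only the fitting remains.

Fitting assumes that equal calcium density means a comparable state, and here it may not. Stripping calcium can lock up the sugars, ions and water in this force field, and the six-peptide system would probably lock up first. A frozen window would look converged, and I could report the effect backwards.

I'll therefore begin with the closing microsecond of all 72 windows. Each needs three time-averaged lateral density maps, covering calcium, core and headgroup water. Crisp water spots would worry me most, given how slowly LPS moves anyway. I'll also plot mean lipid A phosphate fluctuation, √⟨|x − ⟨x⟩|²⟩, against density ξ, using the plain run as my yardstick. Where fluctuations sink and spots appear, I'll mark that loading's onset.

Then I can fit F = k(ξ − ξ₀)² + c around each minimum. A lower k means easier displacement only where all three systems still move. If k rises in step with freezing, I'll say these data cannot distinguish the two. Excluding frozen windows isn't a proven fix, so I'll request atomistic runs with and without colistin.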